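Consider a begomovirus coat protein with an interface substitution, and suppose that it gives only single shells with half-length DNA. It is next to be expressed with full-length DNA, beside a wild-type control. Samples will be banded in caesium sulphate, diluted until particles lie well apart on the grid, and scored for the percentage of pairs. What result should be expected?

Chance contact through crowding is the usual concern, but these grids will be sparse. The weakness is that the score records only outline, so it merges different structures of similar shape. Mitochondrial measurements share this ambiguity: a dot that is probably budding apart can score like a tubule formed by fusion.

Here the unfused form is the double, two distinct shells probably held together by shared DNA. Although evidence covers few mutants, expect abundant doubles, some singles and a wild-type banding profile. The rise in pairs would falsely suggest rescue by longer DNA.

Score coded images for geminates (G), doubles (D) and isometric singles (I), and compare G/(G + D + I) with the control. If none of n particles is geminate, the approximate 95% upper limit is 3/n. Assign two rounded outlines to D, reserving G for pairs with a straight junction across their full width.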